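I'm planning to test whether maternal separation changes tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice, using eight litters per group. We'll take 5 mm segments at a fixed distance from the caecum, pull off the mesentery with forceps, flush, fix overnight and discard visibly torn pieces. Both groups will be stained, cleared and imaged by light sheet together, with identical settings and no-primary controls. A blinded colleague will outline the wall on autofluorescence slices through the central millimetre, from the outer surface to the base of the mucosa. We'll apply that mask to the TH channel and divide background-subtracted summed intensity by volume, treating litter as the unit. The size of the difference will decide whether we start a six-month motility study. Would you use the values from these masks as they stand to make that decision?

Much of what could mislead you is already covered. Processing the groups together with identical settings limits batch effects, the fixed distance from the caecum controls for region, and using litters avoids counting siblings as independent. Your no-primary controls address autofluorescence and nonspecific secondary binding, while the central millimetre keeps you away from the cut ends.

But where does the TH signal sit relative to your outline? Most of it belongs to sympathetic axons, which arrive in dense bundles along the mesenteric arteries and then spread into the plexuses. Pulling off the mesentery breaks those attachments at an uncontrolled point. It can leave bright stumps of vessel and nerve against the surface, or peel away some of the very thin outer muscle and its underlying myenteric plexus. Neither outcome need look like a tear. On autofluorescence, an adherent stump can pass for wall, and a peeled patch still presents an outer surface to trace.

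Because you sum intensity, a small remnant could add considerable signal with hardly any volume, while peeling would remove one of the richest layers. Your values would then partly measure how each piece came apart. If that varies randomly, it could substantially inflate or obscure a difference with only eight litters per group. If separation changes growth, mesenteric fat or tissue strength, it could also bias one group. Blinding cannot correct something already built into the specimen, and the no-primary controls will miss it because the staining is real.

I cannot tell how large this error will be, but six months of work depends on the effect size, and revising masks costs days. So I would not use the values as they stand. Have your blinded colleague exclude a wedge of fixed angle around the mesenteric attachment in every sample, and confirm that the outer muscle is continuous around the remainder, rejecting pieces where it is not. Base the motility decision on the difference in that intact wall and its confidence interval.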